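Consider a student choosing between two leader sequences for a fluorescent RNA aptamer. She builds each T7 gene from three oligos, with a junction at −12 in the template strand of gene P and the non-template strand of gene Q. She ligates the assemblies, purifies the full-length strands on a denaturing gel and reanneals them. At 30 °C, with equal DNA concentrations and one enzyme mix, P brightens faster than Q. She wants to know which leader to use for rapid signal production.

A T7 promoter nicked at −12 transcribes more slowly when the break lies in the non-template strand than when it lies in the template strand. That matters when oligos remain unjoined. Here, ligation and full-length purification leave both promoters continuous, so the former junctions have no bearing on the comparison.

The ordinary analysis therefore applies. Subtract the no-DNA background, fit the early linear part of each trace, and compare slopes across replicates. If P's advantage exceeds the replicate scatter, choose its leader. Neither gene needs to be rebuilt.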